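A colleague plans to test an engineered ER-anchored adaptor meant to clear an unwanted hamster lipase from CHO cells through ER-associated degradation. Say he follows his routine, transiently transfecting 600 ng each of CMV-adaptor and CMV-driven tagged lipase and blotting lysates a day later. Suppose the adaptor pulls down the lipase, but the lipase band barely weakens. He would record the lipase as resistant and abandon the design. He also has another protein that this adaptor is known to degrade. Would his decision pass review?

The usual approach is to express both partners as strongly as possible, and its flaw is that abundant substrate can hide real degradation. In HeLa cells, CMV-driven MHC class I can stay largely stable while bound by the viral effector US11, although it is degraded at lower expression. Whether the machinery is overloaded or the effector outnumbered remains open. That evidence is qualitative and comes from another system, so for a hamster lipase it is a risk to test before discarding anything.

The most useful next experiment needs no cloning of new promoters. He should transfect 600, 120 and 30 ng of lipase plasmid, each with and without 600 ng of adaptor, and make every mixture up to 1,200 ng with promoterless DNA. The known target should go through the same series.

He should then quantify unsaturated bands and work out the fraction of lipase remaining at each dose. Dividing this by the fraction remaining for an unrelated protein with the same tag corrects for general effects of co-transfection. Staining individual cells for the tag will show whether dilution has really reduced expression per cell, which a fainter band cannot establish.

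If proportionally more lipase disappears at the lower doses, his original conditions were masking the effect. He should continue with the smallest amount that gives a dependable measurement. A weaker promoter could also serve, but he must measure its output in CHO cells. SFFV works for MHC class I in HeLa, yet it is strong in many cell types.

Finally, he should follow newly made lipase, starting with a 30-minute label and chases of 0 and 45 minutes. Collecting the medium as well will keep secretion from being mistaken for destruction. His pull-down establishes binding only.

If loss remains weak at lower per-cell expression, the known target is degraded and the chase reveals no adaptor-dependent turnover, he can call the lipase resistant. Until then, he should keep the adaptor and run the dilutions.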